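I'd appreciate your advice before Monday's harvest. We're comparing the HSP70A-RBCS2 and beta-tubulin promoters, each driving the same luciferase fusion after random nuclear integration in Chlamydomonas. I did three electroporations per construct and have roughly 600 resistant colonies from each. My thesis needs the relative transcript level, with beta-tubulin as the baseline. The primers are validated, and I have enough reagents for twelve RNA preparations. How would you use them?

Most people would start by pooling every colony from each electroporation. Unfortunately, non-expressers often outnumber expressers, and the diluted transcript may be too close to background for RT-qPCR to separate promoters that luciferase easily tells apart. I would postpone the harvest and screen.

Grow about 160 random colonies from each electroporation in 200 µL TAP for three days. Measure luminescence, deduct the parental value, normalize to chlorophyll fluorescence and score the share that express. If most do for both promoters, whole pools should serve. If only about a third or fewer do, expand the five highest from each electroporation, confirm their activity and mix them in equal cell numbers.

Use six DNase-treated preparations on those mixtures. Subtract reference Cq from transgene Cq, then subtract the beta-tubulin construct's mean ΔCq, and calculate 2^(−ΔΔCq). Present this as the difference between top expressers, accompanied by the share expressing and whole-pool luciferase.

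Spend the other six on unselected pools, because this concern rests on little evidence and not every lab encounters it. See which samples clear parental and no-reverse-transcriptase controls and match their own reporter activity.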